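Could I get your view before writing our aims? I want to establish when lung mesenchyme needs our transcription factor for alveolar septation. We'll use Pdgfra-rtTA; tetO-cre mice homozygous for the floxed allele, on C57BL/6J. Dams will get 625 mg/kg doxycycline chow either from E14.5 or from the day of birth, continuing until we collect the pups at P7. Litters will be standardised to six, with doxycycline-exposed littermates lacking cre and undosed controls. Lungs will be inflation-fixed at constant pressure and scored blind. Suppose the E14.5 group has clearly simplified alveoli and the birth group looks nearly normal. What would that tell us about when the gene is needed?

The tempting interpretation is that the gene acts before birth and is dispensable afterwards, so it is worth asking what else could produce that pattern. Doxycycline itself can affect alveolar development, but your exposed littermates lacking cre cover that. Nutrition and inflation artefacts can both mimic simplification, and standardised litters with constant-pressure fixation and blind scoring deal with those reasonably well. Leaky recombination should show up in the undosed controls and would not readily explain a difference between schedules.

The comparison is weaker on when the protein actually disappears. From E14.5, doxycycline crosses the placenta and has about five days to act before birth. In the other group it must reach the pups through milk, from a dam who may eat little around delivery and has just been given unfamiliar chow. Exposure by that route can be low and slow to build. Cre must then accumulate and excise both alleles, and the existing transcript and protein must decay. Septation begins around P3 to P4, so the birth group could enter it with plenty of your factor still present. Any cells that escape deletion may also proliferate and help build septa.

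That leaves little time for a defect to emerge by P7, when septation is still under way. Meanwhile, your E14.5 group lacks the gene both before and after birth, so its phenotype cannot place the requirement in either period. A purely postnatal role combined with late or incomplete deletion would give exactly the result you describe. Even good recombination measured at P7 would not show that it happened soon enough.

I would read the outcome as showing that the gene is needed in the targeted lineage at some point between E14.5 and P7, with the timing unresolved. I am confident of that limit, although poor delivery through milk is only a risk. Before writing a prenatal window into the aims, measure loss of the protein in PDGFRα-positive lung cells at P2 to P3 under both schedules.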